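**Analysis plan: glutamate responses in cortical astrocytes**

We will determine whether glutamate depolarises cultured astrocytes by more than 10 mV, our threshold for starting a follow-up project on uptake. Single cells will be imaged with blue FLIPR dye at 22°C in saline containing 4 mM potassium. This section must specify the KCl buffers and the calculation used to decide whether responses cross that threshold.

Buffers will contain 16, 32, 64 and 120 mM KCl, replacing NaCl. Regressing log relative fluorescence, ln(F/F0), on ln(K/4), intercept included, gives the slope |z|, and ΔV = (25.4 mV/|z|) × ln(F/F0).

This Nernst calibration requires K⁺ dominance. It is accurate to around 10% in certain HEK cultures where Goldman-Hodgkin-Katz calculations, presumably misweighting ions through borrowed permeabilities, fall a third to a half short.

Against the expected 0.7, slopes reaching 1 could hide real threshold crossings, while slopes far below 0.6 could signal at least twofold exaggeration. We will score straight fits near 0.6–0.7 and hold other preparations for electrode measurements.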